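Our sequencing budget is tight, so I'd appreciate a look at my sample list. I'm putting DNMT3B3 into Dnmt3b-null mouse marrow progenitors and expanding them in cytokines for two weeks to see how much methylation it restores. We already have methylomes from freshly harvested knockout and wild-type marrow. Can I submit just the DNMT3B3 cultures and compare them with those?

Submit empty-vector cultures harvested on the same day too. Your knockout cells still have DNMT3A, which probably stays high in cytokines, so expect them to regain some methylation unaided. Comparing against fresh marrow would credit that gain to DNMT3B3.

Across the regions hypomethylated in fresh knockouts, calculate rescue as (treated − empty vector)/(fresh wild type − empty vector). The size of the background gain is poorly established, so pilot it for the full two weeks. Failing that, budget for losing half the gap, which means roughly four times the replicates.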